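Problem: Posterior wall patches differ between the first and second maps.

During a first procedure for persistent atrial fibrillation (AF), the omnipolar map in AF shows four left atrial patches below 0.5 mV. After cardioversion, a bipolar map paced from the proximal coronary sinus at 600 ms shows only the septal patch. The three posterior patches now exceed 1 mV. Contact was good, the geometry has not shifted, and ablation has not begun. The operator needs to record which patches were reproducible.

Likely cause: The second map changed the rate as well as the rhythm. Tissue that loses voltage at AF rates can look healthy when paced slowly. Roughly nine in ten such patches may return with rapid pacing, though the evidence is limited, so test each one.

Remedy:

1. Mark the posterior patches indeterminate for now.
2. Repeat the complete bipolar map at 250 ms, leaving the catheter, settings, pacing site and density unchanged.
3. Keep only beats with 1:1 atrial capture, and pause for any fall in blood pressure. Rapid pacing can restart AF.
4. Match points within 3 mm along the surface, applying 0.5 mV throughout.
5. Record the septal patch as fixed. Record each posterior patch as functional if it is low at 250 ms, or unconfirmed if it stays normal. Count fixed and functional patches as reproduced, but list them separately.

If 250 ms cannot be sustained: Note the fastest tolerated interval and analyse the case separately, because patches may remain hidden.

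Caution: A returning patch is not an established ablation target.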